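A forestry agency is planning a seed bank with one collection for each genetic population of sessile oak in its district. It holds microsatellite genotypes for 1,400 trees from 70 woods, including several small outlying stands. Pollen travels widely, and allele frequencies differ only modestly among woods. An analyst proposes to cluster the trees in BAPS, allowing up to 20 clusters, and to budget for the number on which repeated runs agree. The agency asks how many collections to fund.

**Why might this proposal fund too few collections?**

The upper limit also determines how fine the initial partition can be. Starting 1,400 trees in only 20 clusters can leave small, faintly distinct stands permanently merged with others. Repeated runs share this handicap, so they can agree and still omit populations.

**How can the analyst detect that?**

She should cluster the 70 woods as groups and note the highest log marginal likelihood. Every arrangement of woods is an arrangement of trees. Given the same trees, loci and model, a lower tree-level score therefore proves that the search overlooked a better answer.

**What should she do before setting the budget?**

She should repeat the tree-level analysis at limits such as 100, 300, 500 and 800, until its score equals or passes the wood-level score and ceases to improve. Where supported, she should also start from the wood partition. The budget should follow the best partition found, after she compares membership across routes and checks that small clusters are not just close relatives.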